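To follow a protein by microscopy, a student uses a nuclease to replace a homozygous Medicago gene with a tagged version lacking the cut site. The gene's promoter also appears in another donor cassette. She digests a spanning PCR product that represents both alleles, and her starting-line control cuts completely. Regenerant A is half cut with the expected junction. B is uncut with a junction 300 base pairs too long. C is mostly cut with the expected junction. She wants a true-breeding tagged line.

**1. Which plant deserves priority, and why?**

B comes first, followed by A and then C. Complete resistance probably indicates strong, early cutting, which favors a replacement that reaches the seed. B's long junction could be donor inserted into donor, but it also fits targeting with end joining on that side.

**2. Why is A not simply a heterozygote?**

It might be, but a donor containing the promoter can recombine to make the expected junction and then land elsewhere. Mapping the primers against the whole construct reveals this possibility, whereas template-switching controls do not. Ectopic targeting or altered tissue outside the germline could also explain A.

**3. How should she test her choice?**

She should self B, and A if space permits, and genotype about twelve offspring each. She needs seedlings with the junction, no original allele and only donor-derived spanning product. Blotting and long-range PCR then check both ends. These tests matter because end joining alone can cause resistance, and the ranking rests on sparse evidence from another species.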